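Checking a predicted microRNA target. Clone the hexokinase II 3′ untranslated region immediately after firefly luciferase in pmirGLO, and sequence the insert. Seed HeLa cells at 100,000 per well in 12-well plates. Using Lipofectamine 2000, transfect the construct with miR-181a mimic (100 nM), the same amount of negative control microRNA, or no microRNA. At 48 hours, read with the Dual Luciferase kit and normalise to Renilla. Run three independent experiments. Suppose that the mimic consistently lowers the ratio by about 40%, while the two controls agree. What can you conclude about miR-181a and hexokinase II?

The result is good evidence that miR-181a represses expression through the hexokinase II 3′ untranslated region, supporting the predicted targeting.

Firefly luciferase is made from a transcript carrying that region, while Renilla is made from a separate transcript on the same plasmid. Their ratio therefore corrects for differences in transfection efficiency and cell number. Agreement between the two controls shows that adding a small RNA at 100 nM does not itself lower the ratio, and a reproducible 40% fall is an ordinary size for microRNA repression.

Could the mimic be acting on the luciferase gene or other vector sequences instead? It would most plausibly need an effective chance site in the firefly transcript. A given seven-base seed match occurs roughly once in 16,000 bases, and the vector contributes only about 2,000 to that transcript. Most of these are coding sequence, where passing ribosomes make sites weak, so a 40% fall from such a site is unlikely. Repression of Renilla would raise the ratio. The insert, which already contains a predicted site, is much the likeliest explanation.

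You can report that miR-181a reduces hexokinase II 3′ untranslated region reporter activity by about 40% in HeLa cells. Mutating the seed match would identify the binding site, and measuring hexokinase II protein would extend the finding to the endogenous gene.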